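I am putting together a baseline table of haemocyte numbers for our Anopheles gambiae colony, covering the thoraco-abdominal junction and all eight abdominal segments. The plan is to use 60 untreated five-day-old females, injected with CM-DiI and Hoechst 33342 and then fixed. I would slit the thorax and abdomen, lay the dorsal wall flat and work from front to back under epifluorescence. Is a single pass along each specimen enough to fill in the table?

Make two passes, and do the first before you slit anything. After dissection, the first segment can show fewer identifiable haemocytes than it did in the same female intact, and cells in the thorax can be harder to make out. You would still see some, so nothing would warn you that the front of your table was too low.

Remove the head, legs and wings from each fixed female and lay her dorsal side up. At 200–400×, count the junction and first segment through the cuticle, including only cells of 9–18 µm with both labels. This shows more first-segment cells, though perhaps not all of them.

Then dissect for segments two to seven. Before committing all 60 females, count those segments in about 15 intact ones and recount the same individuals after opening them. Keep the dissection if the numbers hold. Segment eight has very few haemocytes and can be read either way.

Use one preparation per site throughout, and fill the junction and first-segment rows from the intact pass.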